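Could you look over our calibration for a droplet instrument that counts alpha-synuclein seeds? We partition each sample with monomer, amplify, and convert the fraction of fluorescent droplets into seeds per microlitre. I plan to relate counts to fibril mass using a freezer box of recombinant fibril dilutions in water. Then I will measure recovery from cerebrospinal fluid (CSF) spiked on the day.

Your calibrators and samples differ in both freezing history and diluent. In a plate-based RT-QuIC assay, freezing shortens the lags of recombinant fibrils in water, particularly dilute ones, without obviously affecting those in CSF. CSF itself speeds or inhibits seeding, depending on the assay. Whether droplet counts also shift needs testing.

Split a low and a high calibrator, freeze half of each once, and count triplicates together with unseeded controls. Also compare one low spike across several donors' seed-negative CSF and water.

For your recovery experiment, replace the boxed calibrators with dilutions made alongside the spikes, in seed-negative CSF.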